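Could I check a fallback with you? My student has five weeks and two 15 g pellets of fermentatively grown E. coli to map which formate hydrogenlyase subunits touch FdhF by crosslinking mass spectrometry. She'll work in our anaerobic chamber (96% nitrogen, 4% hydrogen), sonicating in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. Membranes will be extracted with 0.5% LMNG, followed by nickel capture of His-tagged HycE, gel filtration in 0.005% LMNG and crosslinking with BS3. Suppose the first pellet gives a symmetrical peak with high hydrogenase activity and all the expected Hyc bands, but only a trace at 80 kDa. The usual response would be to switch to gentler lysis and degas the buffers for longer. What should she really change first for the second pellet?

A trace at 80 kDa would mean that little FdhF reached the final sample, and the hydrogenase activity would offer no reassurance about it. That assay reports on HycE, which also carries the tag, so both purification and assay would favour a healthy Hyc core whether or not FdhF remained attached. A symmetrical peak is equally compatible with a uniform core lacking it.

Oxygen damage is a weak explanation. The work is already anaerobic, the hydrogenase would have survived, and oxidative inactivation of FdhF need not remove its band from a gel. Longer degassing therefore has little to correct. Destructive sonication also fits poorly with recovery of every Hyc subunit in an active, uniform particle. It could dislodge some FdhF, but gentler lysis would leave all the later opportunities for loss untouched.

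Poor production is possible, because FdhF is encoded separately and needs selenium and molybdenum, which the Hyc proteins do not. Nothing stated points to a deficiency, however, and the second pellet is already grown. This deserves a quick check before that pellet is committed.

If FdhF was made, it came off somewhere, and the conditions present at every step deserve examination. Dilution is one, but so is the chamber gas. Hydrogen is a substrate of this enzyme, so an active complex under 4% hydrogen can be held reduced throughout purification. That could affect a subunit contact, although nothing stated shows that it does, or in which direction.

The outcome is an empirical matter, and the experimental evidence on it is limited. Under hydrogen it sheds almost all its FdhF, regardless of lysis method, whereas in air it retains some. The redox explanation remains unproven. Air also damages the nickel-iron site and destroys most hydrogenase activity, but a contact map does not require turnover.

She should therefore change the atmosphere first, working in air from lysis through BS3 treatment with the buffers unchanged. Before using the whole pellet, she should purify about 2 g that way and check both lysate and eluate for FdhF by mass spectrometry, which separates poor production from poor retention. The remaining 13 g can follow once FdhF is seen to accompany HycE. Only partial occupancy should be expected, and the contacts should be reported as those of the air-exposed complex. Confidence in this change is fairly high, though it is specific to this enzyme.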